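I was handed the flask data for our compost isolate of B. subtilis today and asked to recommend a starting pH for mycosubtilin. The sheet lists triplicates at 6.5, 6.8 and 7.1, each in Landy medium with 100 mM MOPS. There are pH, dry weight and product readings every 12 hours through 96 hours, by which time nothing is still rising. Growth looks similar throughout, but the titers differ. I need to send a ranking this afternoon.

My first question is whether the buffer changed along with the pH. Had the lower flasks contained 100 mM MES, I would worry that it had held back production and would ask for a rerun in MOPS. These all used MOPS at one concentration, so that explanation is out. The sampling also runs long enough to reveal late accumulation or decline. I will rank the conditions as usual, comparing peak titers and replicate variation alongside the pH curves, and send the best tested starting pH with its harvest time.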